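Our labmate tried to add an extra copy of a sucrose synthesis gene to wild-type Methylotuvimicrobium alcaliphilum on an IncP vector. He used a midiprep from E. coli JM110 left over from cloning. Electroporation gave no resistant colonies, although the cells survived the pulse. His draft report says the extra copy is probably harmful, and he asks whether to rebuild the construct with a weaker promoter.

Blaming the gene would mistake a likely delivery failure for biology. JM110 lacks Dam and Dcm methylation, and plasmid from Dcm-deficient hosts can fail entirely in this recipient. He should remake the unchanged construct in Dam⁺ Dcm⁺ cells such as DH10B, then pulse it beside empty vector from that host. Because this guidance rests on little evidence, the old midiprep makes a useful comparison. If both fresh preparations struggle, the native plasmid may be obstructing the IncP backbone. Conjugation could meet the same obstacle, so he should consider a cured recipient.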